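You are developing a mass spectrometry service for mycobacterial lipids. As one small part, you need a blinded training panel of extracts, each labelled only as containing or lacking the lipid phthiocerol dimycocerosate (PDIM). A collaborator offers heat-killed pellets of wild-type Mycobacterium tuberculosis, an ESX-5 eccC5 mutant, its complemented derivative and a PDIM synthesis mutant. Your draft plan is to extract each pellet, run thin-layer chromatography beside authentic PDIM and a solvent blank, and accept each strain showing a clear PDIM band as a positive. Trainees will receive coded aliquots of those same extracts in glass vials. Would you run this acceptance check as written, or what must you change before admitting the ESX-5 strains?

What I need from each vial is a true statement about its contents. The tempting assumption is that an ESX-5 mutant and its complement make PDIM because their engineered changes lie outside the synthesis pathway. That could easily be false. M. tuberculosis loses PDIM spontaneously in culture, cloning a mutant can fix such a loss, and restoring eccC5 would not repair it.

But does my plan rely on that assumption? I am extracting each pellet and admitting it as a positive only if I see the lipid. A strain that has lost PDIM simply fails that check. The reason for the loss would matter if I were attributing a phenotype to ESX-5, but my labels make no genetic claim. Altered envelope transport is similarly beside the point, since I test whatever actually ends up in the extract.

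Could I see a convincing band that is something else? Other apolar lipids, such as triacylglycerols, can run nearby, but ordinary PDIM solvent systems resolve them. I have authentic material to mark the position, a blank to reveal solvent contaminants, and the synthesis mutant to show the bacterial background without PDIM. An impostor would have to appear specifically in the ESX-5 strains and match the standard, and I have no reason to expect that.

I also wonder whether the tested material could differ from what trainees get. PDIM is a robust wax that tolerates heat killing, and the aliquots come from the very same extracts, so there is no regrowth during which it could be lost. Glass suits lipid extracts, and an amount clearly visible on a plate should be ample for mass spectrometry. The negative label rests on a synthesis defect, with that extract run alongside.

I would run the acceptance check as written, admitting each ESX-5 strain as a positive if its extract shows a clear PDIM band. I am confident that this supports the labels the panel needs.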